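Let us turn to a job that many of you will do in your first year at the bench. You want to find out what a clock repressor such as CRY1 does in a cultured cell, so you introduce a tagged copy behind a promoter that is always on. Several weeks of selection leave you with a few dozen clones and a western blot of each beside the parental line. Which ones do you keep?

Keep every clone with full-length tagged protein, however faint, and then choose those that reproducibly lower a direct target such as DBP mRNA. You will be tempted to shortlist the darkest CRY1 lanes first. Please don't. CRY1 turns down its own gene and the PER partners that protect it from destruction. A working clone can therefore carry over ten times the message, repress its targets harder, and still contain less total CRY1 than its parent. We don't know how often that happens, so let the target measurement decide for each clone.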